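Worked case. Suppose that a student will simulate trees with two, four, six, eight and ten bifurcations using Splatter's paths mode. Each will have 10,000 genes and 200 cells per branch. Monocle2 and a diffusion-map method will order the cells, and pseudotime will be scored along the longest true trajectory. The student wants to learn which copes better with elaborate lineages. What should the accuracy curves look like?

The familiar objection that cells on parallel branches have no comparable order does not apply, because scoring follows a single trajectory.

Notice instead that one dial controls both the difficulty of the problem and the construction of the test material. If the material becomes less faithful to its specification as the dial turns, a falling score mixes two things: the limits of the method and the decay of the test.

The dial here is bifurcation count. Splatter applies expression changes between waypoints with no requirement that a branch head into unoccupied space. A method that bridges two neighbouring but unrelated segments will misorder the cells beyond the bridge. Which method suffers cannot be deduced from this alone. On limited evidence, expect Monocle2's curve to fall considerably while the diffusion-map curve holds up. The student might wrongly conclude that Monocle2 cannot order complex lineages.

The larger simulated trees often fail to preserve their labelled shape, so neither curve can be interpreted yet. The student should count the share of nearest-neighbour edges linking branches without a common branchpoint, a reasonable but unvalidated measure, both in normalized expression space and in each embedding. That share should be plotted against bifurcation count, and accuracy plotted against it within each level. The main comparison should use only levels where short-circuits are rare. Finally, it should be rerun on equally checked PROSSTT trees with 200 cells per branch, where the ranking may differ.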